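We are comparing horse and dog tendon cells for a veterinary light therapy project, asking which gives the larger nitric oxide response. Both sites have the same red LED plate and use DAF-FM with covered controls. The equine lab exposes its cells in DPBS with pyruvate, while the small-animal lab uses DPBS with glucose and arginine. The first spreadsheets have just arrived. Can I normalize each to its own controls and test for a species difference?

Those spreadsheets cannot separate species from fuel. The substrate present during illumination can decide whether a response appears and which way it goes. Pyruvate can support an increase, no substrate can leave the signal unchanged, and succinate can produce a decrease. Dividing by controls adjusts for baseline brightness but leaves that interaction intact. Nor has glucose or arginine been shown to stand in for pyruvate here.

Ask both sites to run three identical formulations side by side: DPBS with 8 mM sodium pyruvate, unsupplemented DPBS, and the glucose and arginine recipe. Each needs exposed and foil-covered wells on one plate, with 5 µM DAF-FM diacetate at 37°C. Match irradiance, duration and reading times.

Tabulate sham brightness and 100 × (exposed − sham)/sham by species, formulation and time. Compare horse with dog only within a formulation, using pyruvate as the primary condition, and size the main experiment from those values.

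Support for this fuel dependence is limited to one retinal cell line, so this run will also show whether it applies to tendon cells.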